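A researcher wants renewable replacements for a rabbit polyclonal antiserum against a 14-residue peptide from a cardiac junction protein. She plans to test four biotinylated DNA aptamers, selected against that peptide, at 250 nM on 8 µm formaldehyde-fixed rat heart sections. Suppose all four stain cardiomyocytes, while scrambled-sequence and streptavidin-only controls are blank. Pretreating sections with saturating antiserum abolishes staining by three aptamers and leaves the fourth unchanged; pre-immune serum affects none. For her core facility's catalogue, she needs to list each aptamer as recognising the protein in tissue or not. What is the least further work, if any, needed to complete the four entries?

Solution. Start with what produces the stain. Heart is rich in endogenous biotin, and DNA can stick to fixed tissue, but the blank streptavidin-only and scrambled controls exclude both as general explanations. All four signals therefore depend on sequence, although a particular fold could still bind an unintended target.

Next consider the three that are blocked. Serum nucleases or nonspecific protein coating could erase staining, but pre-immune serum does nothing, and the fourth aptamer still works after the antiserum itself. Reagents independently raised and selected against one peptide, then competing in tissue, very probably recognise the same protein. That is sufficient for a catalogue of antiserum replacements.

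The fourth result counts as negative only if bound antibody would necessarily exclude this aptamer. Fourteen residues leave little room for two large ligands, which favours that reading. However, saturating serum fills only the epitopes its antibodies recognise, and a polyclonal response may concentrate on one end of a peptide. An aptamer might bind the other end, or at 250 nM displace weak antibodies. Unchanged staining could therefore be either off-target binding or genuine binding that this serum cannot block. Adding free peptide would not distinguish them, because occupying the aptamer's binding pocket could abolish both.

The missing fact can be obtained in one small plate assay. Immobilise the peptide, pretreat with saturating antiserum or pre-immune serum, and measure binding of the fourth aptamer under the staining conditions, including one of the blocked aptamers to show that competition works. If antiserum blocks the fourth on peptide, its resistant tissue signal is very likely something else, and its entry is negative. If it binds peptide regardless, the tissue result is explained, and it earns a provisional positive provided the existing slides show the same junctional pattern as the other three.

She should list three as recognising the protein now and run that single assay for the fourth. A negative entry is the likelier outcome, but too uncertain to print untested.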